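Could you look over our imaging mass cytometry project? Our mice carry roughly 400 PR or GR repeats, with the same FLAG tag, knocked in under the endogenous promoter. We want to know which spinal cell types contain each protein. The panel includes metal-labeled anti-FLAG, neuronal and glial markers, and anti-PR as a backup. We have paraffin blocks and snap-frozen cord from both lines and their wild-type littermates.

Your backup shares the main antibody's weakness: both need enough accessible epitope in fixed tissue. Long polyPR at endogenous expression can be invisible to both, even when tagged polyGR is obvious. That rests on limited immunostaining evidence, but metal labels give no assurance of escaping it.

Begin with frozen cord. Amplify shared, repeat-free cDNA between an upstream exon junction and FLAG, and compare lines by 2^(−ΔΔCt), normalizing to a housekeeping gene and then GR.

Transcript alone cannot establish protein, so also homogenize cord in RIPA containing 2% SDS. Sonicate, centrifuge at room temperature (13,000g, 20 minutes), and measure each repeat in the supernatant by electrochemiluminescence sandwich assay. Littermates define background, and the other line reveals cross-reactivity.

Next, acquire a few trial regions, including wild type, GR cord for FLAG and, if obtainable, PR inclusion tissue for anti-PR.

Assign cell types only where signal clears background. If PR appears solely in lysate, report expression with unresolved distribution. The GR map suggests which cells might contain PR but cannot prove it.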